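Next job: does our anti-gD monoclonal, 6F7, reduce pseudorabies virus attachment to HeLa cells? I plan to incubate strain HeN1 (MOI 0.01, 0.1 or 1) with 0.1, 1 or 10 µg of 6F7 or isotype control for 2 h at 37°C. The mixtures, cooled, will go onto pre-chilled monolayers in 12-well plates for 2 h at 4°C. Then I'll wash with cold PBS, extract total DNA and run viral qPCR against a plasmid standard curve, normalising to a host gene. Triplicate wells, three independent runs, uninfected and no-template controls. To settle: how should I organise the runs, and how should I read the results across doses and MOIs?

Virus stuck non-specifically could survive washing and mask inhibition, but it would need to supply much of the signal. That is unlikely on well-washed confluent cells, which offer abundant heparan sulfate and little exposed plastic.

The kind of attachment measured matters more. Pseudorabies virus first binds heparan sulfate through gC, and gD then engages its receptor. PBS leaves both bound states in place, so 6F7 could block entry while barely changing total attachment. A heparin competition control would confirm that the assay detects inhibition.

Each run should contain every dose and MOI, with matched 6F7 and isotype wells on the same plate, constant volumes and virus-only wells. Express viral copies per host gene relative to the matched isotype, average the triplicates, and analyse log ratios across the three runs. Use MOI 0.01 only where values remain quantifiable.

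A dose-dependent fall would indicate reduced attachment. It need not be stronger at low MOI, because antibody is probably in excess throughout. Little or no fall is likelier, and would mean that total attachment is spared, leaving receptor binding and entry as possible targets.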